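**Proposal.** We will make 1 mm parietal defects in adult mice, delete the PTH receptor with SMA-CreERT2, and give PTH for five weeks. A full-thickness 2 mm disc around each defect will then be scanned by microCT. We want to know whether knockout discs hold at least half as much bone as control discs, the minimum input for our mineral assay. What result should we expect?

**Review.** This measurement lumps targeted tissue with untargeted tissue, which makes a local loss look slight. That may well happen here, since about 60% of new bone arises on the dural surface, largely beyond this driver's reach. A claim about the receptor's function would require tracing outer, edge and dural bone separately and testing the recombined sites.

But dilution misleads only when a total is used to judge one of its parts. Your assay consumes the entire disc, so the total is exactly what you need. Even losing all outer and edge growth would leave roughly 60% of the new bone, plus the old. Expect knockout discs to clear your threshold, and use whole-disc microCT as proposed.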